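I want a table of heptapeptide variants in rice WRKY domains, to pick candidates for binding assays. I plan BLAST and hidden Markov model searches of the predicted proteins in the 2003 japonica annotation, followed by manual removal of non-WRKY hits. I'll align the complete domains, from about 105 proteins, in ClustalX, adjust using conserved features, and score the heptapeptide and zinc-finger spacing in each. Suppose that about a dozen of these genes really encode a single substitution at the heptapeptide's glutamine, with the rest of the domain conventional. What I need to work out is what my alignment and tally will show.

Let's write WRKYGQK on the board, change the Q, and see whether that sequence makes it into our table. First it has to survive the search. BLAST and the hidden Markov model score a domain of about 60 residues, so one mismatch costs only a small part of the total. With the rest conventional, these proteins should pass comfortably. They should survive manual inspection too, since WRKY and the zinc finger remain intact. We would lose them only by demanding an exact heptapeptide, which the plan doesn't do.

Next we align them. WRKYG on one side and K on the other hold the changed residue in place, and a single mismatch is cheaper than opening gaps. ClustalX will put it in the glutamine column, where we can read it directly.

Could the 2003 gene predictions distort the count? Early models do miss exons and misplace splice sites, but these errors usually delete, truncate or scramble a stretch of protein. The conserved intron in WRKY domains lies downstream of the heptapeptide, so misplacing it is more likely to damage the zinc finger than to swap one glutamine neatly. A base-calling error could make such a swap, but should be rare. We might lose a gene or two to incomplete models, but wiping out or inventing a dozen is implausible.

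So our alignment should show WRKYGQK in the large majority of domains, with about a dozen of the 105 proteins, roughly 11%, carrying a single substitution at position six and normal C2H2 or C2HC spacing. The likeliest forms are WRKYGEK and WRKYGKK. We should give each domain its own row, because two-domain proteins make the domain total exceed 105. That table is a sound source of candidates, and sequencing the cDNAs as we clone them will confirm each variant before the binding assays.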